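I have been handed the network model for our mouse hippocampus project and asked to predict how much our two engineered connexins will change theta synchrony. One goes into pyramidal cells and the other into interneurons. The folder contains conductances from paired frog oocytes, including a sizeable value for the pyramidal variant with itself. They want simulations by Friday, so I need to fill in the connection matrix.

My prediction hinges on that pyramidal-to-pyramidal entry. Copying it across could create synchrony the mouse never has, because oocyte self-coupling can be undetectable in mammalian cells. With only one variant as precedent, I cannot assume zero either. I'll simulate both cases provisionally and request dual patch recordings in mammalian Cx43/Cx45 knockouts, about ten pairs each for both self-pairings, the partners and untransfected controls. If the partners conduct and self-pairings match background, I'll vary that entry from zero to its upper confidence limit. If self-coupling persists, I'll include it and recommend redesign.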